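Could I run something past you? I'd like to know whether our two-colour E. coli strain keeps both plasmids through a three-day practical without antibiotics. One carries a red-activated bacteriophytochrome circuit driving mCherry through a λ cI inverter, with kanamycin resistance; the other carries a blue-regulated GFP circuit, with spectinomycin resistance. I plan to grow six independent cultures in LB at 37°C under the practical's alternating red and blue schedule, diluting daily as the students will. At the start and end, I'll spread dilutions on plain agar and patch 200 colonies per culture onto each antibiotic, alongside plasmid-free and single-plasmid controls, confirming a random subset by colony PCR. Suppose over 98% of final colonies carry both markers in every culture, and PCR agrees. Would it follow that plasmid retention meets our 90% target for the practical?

A cell in these cultures alternates between rapid growth and stationary phase, while the lights switch its protein burden up and down. If it loses a plasmid, its descendants may grow faster and gain ground after each dilution. Three days would give roughly 20 to 30 generations at typical dilutions, enough for that advantage to matter. Your test reproduces the medium, temperature, lighting and transfers, so this selection is already included in the result.

The next question is whether plating changes what you are counting. Plain agar lets cells with and without plasmids form colonies. Further loss can occur as a colony grows, but a founder carrying a plasmid will usually leave plenty of resistant descendants, whereas a founder lacking it will leave none. Patching therefore reports the state at sampling quite well. Burdened cells might recover less readily, but that would understate retention. Spontaneous resistance or a heavy inoculum could produce false positives, although your plasmid-free and single-plasmid controls, together with PCR, make either an implausible explanation for 98%.

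A cell could also escape the burden by mutating the circuit while keeping its resistance gene. That would matter for a claim that the colours still work, but the cell would still carry the plasmid, which is what you are asking. Likewise, chromophore supply and the behaviour of the cI inverter affect fluorescence without invalidating the marker count. Sampling error is too small to threaten the conclusion, since even 196 positives out of 200 gives a lower 95% confidence limit of roughly 95%. Because you score both markers on the same colonies, that figure applies to joint retention.

Yes, that result would support retention above your 90% target under the practical's conditions, and I would go ahead as planned. With all six cultures clearing the target by that margin, I am confident that the risk of excessive plasmid loss over the three days would be small.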